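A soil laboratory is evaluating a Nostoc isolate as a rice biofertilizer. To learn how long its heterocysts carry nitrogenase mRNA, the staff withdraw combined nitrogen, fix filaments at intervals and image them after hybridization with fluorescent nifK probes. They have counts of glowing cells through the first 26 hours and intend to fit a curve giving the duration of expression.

Begin with what makes a cell count as positive. It must contain enough transcript, and the probes must reach it. For stage s at time t, ignoring false positives,

F(s,t) = E(s,t) × A(s,t),

where F is the labeled fraction, E is the fraction containing enough transcript, and A is the fraction of those cells accessible to probes.

Fitting F as expression assumes that A is constant. Stopping at the first blank assumes that A cannot rise again. Neither is safe. In Anabaena, labeling can hold until roughly 20 hours, vanish around one day and return around two. The likely explanation is an envelope that seals and later leaks. Thus F can fall and recover while E stays unchanged, which leads to these steps.

1. Because a zero cannot predict later values, sample at 8–20 hours, near 24 hours and near 48 hours, with pilots between.
2. Because A depends on preparation, standardize it. Follow formaldehyde fixation with 70% ethanol for one hour at room temperature, 3–5 hours at 4°C, and one more hour at room temperature.
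3. Because late positives could be young or old, determine s independently. Reduced pigment fluorescence marks proheterocysts, while an additional thick envelope in brightfield marks maturity.
4. Because background shifts during differentiation, set thresholds from unprobed cells at the same stage. A vegetative-cell correction will not transfer.
5. Calculate F as labeled cells divided by all cells of that stage at that time.
6. Because F alone cannot separate its factors, examine access with a ribosomal RNA probe and transcript abundance with RT-qPCR. Persistent nifK RNA alongside heterocysts blank for both probes implicates access.

The permeability change is inferred, and its timing comes from a single strain and protocol, so this Nostoc needs its own map. A small late F may describe only an aging minority.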